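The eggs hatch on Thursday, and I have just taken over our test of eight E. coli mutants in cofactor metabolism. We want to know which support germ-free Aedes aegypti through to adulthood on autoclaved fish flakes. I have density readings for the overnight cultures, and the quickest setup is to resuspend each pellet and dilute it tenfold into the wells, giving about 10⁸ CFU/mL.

That shortcut could have me calling an important pathway unnecessary. So many cells can hide a defect altogether, probably because larvae digest them and gain nutrients made in the overnight medium. On Thursday I will dilute all eight and wild type to around 10³ CFU/mL, making them grow on the flakes, and set up 10⁸ wells only to look for rescue. Some mutants may grow badly, so I will count bacteria in both water and washed larvae before blaming metabolism. Any that cannot multiply there cannot be judged from a low start.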